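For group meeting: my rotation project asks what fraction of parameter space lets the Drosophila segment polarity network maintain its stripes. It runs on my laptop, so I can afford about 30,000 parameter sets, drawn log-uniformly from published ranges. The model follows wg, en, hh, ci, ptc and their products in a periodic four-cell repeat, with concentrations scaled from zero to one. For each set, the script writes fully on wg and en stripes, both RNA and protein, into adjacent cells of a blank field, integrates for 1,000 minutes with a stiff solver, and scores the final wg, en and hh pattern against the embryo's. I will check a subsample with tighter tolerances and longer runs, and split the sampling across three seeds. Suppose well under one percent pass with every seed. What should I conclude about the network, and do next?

A pass rate well under one percent tempts us to call the network fragile, but a model like this has dozens of parameters. With about fifty, allowing ninety percent of each range independently would pass only half a percent of sets. Sampling noise is a smaller concern, since even 0.2 percent gives us sixty successes, and the seeds agree. Tighter tolerances and longer runs should catch numerical errors and slowly fading stripes.

What all those runs share is the starting state. Integrating forward tests maintenance if we begin near the pattern to be maintained, yet we supply only wg and en. With the rest blank, there is initially no Ci activator to support wg, no Ci repressor to keep en off on the wrong side of the wg stripe, and no Hh or Ptc. Our stripes must survive while those components accumulate. In the embryo, ci and ptc are already being expressed as the stripes come to depend on each other.

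Because we draw lifetimes and thresholds over wide ranges, some sets could lose wg or switch on a second en stripe during that interval, despite having a perfectly stable correct pattern. Longer runs would not recover them once they had settled into another state. We cannot tell yet whether this accounts for a few failures or most of them.

For now, we should report the fraction that reaches the pattern from this particular start, within these ranges, without calling the network fragile. Next we rerun one seed's 10,000 sets from a complete pattern, with hh in the en cell, ci and ptc outside it, and their products distributed accordingly. If many failures now pass, our first number was limited by getting the pattern established. If few do, we have much better grounds for treating it as the fraction that maintains stripes.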